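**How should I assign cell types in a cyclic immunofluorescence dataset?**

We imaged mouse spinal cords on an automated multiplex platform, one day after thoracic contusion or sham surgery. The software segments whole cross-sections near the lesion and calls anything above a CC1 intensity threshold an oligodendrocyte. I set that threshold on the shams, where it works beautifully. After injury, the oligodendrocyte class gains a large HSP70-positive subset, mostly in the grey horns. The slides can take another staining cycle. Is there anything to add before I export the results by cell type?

**Best answer**

Grey matter neurons near a contusion can turn CC1-positive within 24 hours, so your new subset may be neuronal. A threshold tuned on shams cannot catch this, because their neurons lack that labelling.

Spend the extra cycle on NeuN and SOX10, then reclassify:

1. Mask grey and white matter separately, matching distance from the epicenter.
2. Estimate f, the neuronal share of grey matter CC1-positive cells, from NeuN overlap in injured versus sham animals.
3. Require nuclear SOX10 plus CC1 for the oligodendrocyte class. This matters most. Merely gating out NeuN is insufficient, since injury can weaken it.
4. Review large cells with large, pale nuclei as likely neurons.
5. Export HSP70 positivity per mouse for each confirmed type.

Your present rate equals f × N + (1 − f) × O, with N and O the neuronal and oligodendrocyte rates, so it can climb while O stays flat.

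The evidence for this labelling is limited and qualitative, so measure f yourself. CC1 remains usable in your white matter mask, but results there cannot identify the cells in the horns.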